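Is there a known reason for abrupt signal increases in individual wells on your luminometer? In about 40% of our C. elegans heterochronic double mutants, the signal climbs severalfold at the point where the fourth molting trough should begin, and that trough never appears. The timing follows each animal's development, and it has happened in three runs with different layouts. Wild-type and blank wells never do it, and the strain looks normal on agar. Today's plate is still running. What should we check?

My best bet is a fourth molt in which the animals fail to shed their pharyngeal cuticle. This can give a rise in place of the trough, and can occur in liquid while the strain looks normal on agar. The source of the extra light is uncertain, so confirm the anatomy. Vulval rupture also raises the signal, but is likelier after a completed trough. The developmental timing and clean controls argue against the luminometer.

1. Stop today's run once several wells have jumped. Pipette those animals and unaffected mutants onto slides with a coated tip, matching each to its trace. Plate-grown animals are no substitute.
2. By DIC, check the head for old cuticle attached through the mouth plug or a partly torn-out pharynx, and the vulva for extruded gut or gonad.
3. If both are intact, test for a leaky cuticle with Hoechst 33258 (1 µg/ml, 15 minutes), alongside wild type.
4. Don't read a spike as immediate death. Retained late-stage embryos argue against it.

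If it is inconclusive, watch staged L4s in assay medium and on agar. Report confirmed shedding failures as three completed molts plus a defective fourth, stating the culture conditions. Score ruptured animals separately, with three molts as a minimum.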